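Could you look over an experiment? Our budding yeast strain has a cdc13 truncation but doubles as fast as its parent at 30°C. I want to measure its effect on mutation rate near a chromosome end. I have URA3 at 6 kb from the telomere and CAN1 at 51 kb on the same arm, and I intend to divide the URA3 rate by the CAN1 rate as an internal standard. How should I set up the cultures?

Move your standard beyond 90 kb first. At 51 kb, expect a rate about four times normal, which would shrink your ratio by the same factor. Doubling time describes typical cells, while a minority can resect past 70 kb, leaving hypermutable single-stranded DNA that supplies most mutations.

Build matched mutant and parent strains with their only CAN1 copy at roughly 30, 50, 70 or 100 kb. The excess should fade inward and vanish by about 90 kb. That expectation rests on one allele and arm, so let your series set the boundary. Also look for Ddc1 foci as evidence of uncapping.

Keep stocks at 23°C, grow at least twelve cultures per strain at 30°C, and select at 23°C. Add cultures at 70 kb, where the effect may be only twofold. Solve μ = f/ln(Nμ), with f the mutant frequency and N the final cell count, and compare median rates with 95% confidence intervals.

Beyond the last essential gene, link ADE2 to the reporter and exclude colonies that turn red on low adenine, which indicates arm loss. Finally, check that deleting REV3 removes the excess.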